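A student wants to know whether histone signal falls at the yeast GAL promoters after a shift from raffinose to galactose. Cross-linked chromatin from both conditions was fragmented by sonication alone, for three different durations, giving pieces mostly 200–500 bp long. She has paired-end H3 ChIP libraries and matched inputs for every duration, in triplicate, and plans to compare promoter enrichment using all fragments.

The right analysis follows from what breaks the DNA. In an MNase titration, the enzyme cuts inside fragile nucleosomes even at low doses. Their DNA ends up in a small population under 140 bp, which intact nucleosomes overwhelm. That is when the lightest digest's short fragments need their own normalized profile.

Here the chromatin was sonicated. No nuclease trimmed particles according to their protection, so fragment length mainly reflects shearing. A cross-linked histone brings down the surrounding few hundred bases whether its DNA was tightly wrapped or not. There is therefore no separate class of short digestion products to recover, and the three durations are not an enzyme titration.

Her plan stands. She should count all properly paired fragments over each promoter, convert to counts per million, and calculate log2(ChIP CPM / input CPM). She should then subtract the raffinose value from the galactose value at matched durations, using the replicates to estimate uncertainty. A consistently negative difference indicates relative H3 loss, at a resolution of a few hundred bases.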